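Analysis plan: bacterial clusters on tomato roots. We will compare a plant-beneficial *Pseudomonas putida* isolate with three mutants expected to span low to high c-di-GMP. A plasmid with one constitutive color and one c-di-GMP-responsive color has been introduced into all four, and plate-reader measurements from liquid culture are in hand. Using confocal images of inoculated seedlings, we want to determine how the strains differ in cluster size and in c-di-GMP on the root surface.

Cluster size will be measured on seedlings whose bacteria carry no sensor. Sensor expression rises with c-di-GMP, so an identical plasmid can affect strains unequally. Despite working in culture, it may loosen the highest strain's clusters on the host, invalidating both their size and their signal. No choice of channel or threshold repairs that.

1. We will prepare each strain in two forms, one with only constitutive GFP and one with only the sensor. These will go onto separate seedlings at matched doses and be imaged at the same time point.
2. GFP seedlings will supply all reported areas and counts, including zeros. They will make up most of the plants, since size differences can be hard to resolve.
3. Before reading the sensor, we will compare cluster area, number and compactness between the forms of every strain, beginning with the highest-signal mutant. Agreement in the parent does not clear a mutant.
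4. Any mismatch will be followed up with an independent label, constitutive mCherry, to establish which construct is the outlier.
5. For strains that match, we will outline clusters in the sensor's constitutive channel and calculate relative c-di-GMP as (responsive signal − background)/(constitutive signal − background).
6. For strains that differ, we will state that c-di-GMP could not be measured reliably on roots. Readings from culture and from the inoculation buffer will be presented as indirect evidence.
7. To test whether a phenotype depends on high c-di-GMP, we will express a heterologous phosphodiesterase in sensor-free cells and look for rescue against an empty-vector control.

The evidence for this disruption is narrow and qualitative, and our sensor may be harmless on roots. Heavy reporter expression is an untested explanation, and a mismatch would not prove high c-di-GMP. If every strain passes step 3, later experiments may use the sensor for both measurements.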